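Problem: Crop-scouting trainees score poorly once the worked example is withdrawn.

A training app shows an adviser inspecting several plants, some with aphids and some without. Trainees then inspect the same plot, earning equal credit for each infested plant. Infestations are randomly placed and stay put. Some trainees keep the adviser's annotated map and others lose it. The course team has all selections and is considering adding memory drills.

Check individual strategies before ordering drills. Without the map, a minority may simply redo the adviser's whole inspection, clean plants included, despite understanding the scoring. Class averages make this look like poor retention, yet these trainees recall every plant.

Using only examples containing a clean plant, identify trainees who duplicate the complete selection at least half the time. Compare how common they are with and without the map, then recalculate the score gap leaving them out. If little remains, ask them what they were aiming for and whether they recall which plants had aphids.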